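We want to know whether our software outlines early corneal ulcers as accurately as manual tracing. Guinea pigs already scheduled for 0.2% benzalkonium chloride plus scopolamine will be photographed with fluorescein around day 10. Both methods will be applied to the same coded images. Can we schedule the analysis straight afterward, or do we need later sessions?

An early, single look at a changing injury can mislead if it's taken to represent the later condition. That happens in pain studies with this regimen: corneas are nearly numb around day 10, probably from acute damage, and hypersensitive by day 21. Those studies need a day 21 baseline and continued induction.

Your comparison, however, is between two measurements of one photograph. The animals may well be numb, but neither that nor their later sensitivity can change how closely the outlines agree. Early ulcers are also exactly what you want to sample.

Go ahead straight after imaging. Keep the tracer unaware of the software's results, and plot the difference between methods against mean ulcer area.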